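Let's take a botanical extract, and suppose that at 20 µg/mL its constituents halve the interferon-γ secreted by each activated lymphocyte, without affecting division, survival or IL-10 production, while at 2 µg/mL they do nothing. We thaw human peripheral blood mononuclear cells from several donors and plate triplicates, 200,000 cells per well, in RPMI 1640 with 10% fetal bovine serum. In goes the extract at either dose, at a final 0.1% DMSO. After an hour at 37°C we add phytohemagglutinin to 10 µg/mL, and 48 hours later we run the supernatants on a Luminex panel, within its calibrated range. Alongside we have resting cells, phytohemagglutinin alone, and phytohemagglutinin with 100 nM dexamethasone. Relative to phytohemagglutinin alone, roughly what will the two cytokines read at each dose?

I'll start with what the supernatant records, which is the cytokine accumulated over 48 hours. If the same number of lymphocytes become activated, divide and survive, and each secretes half as much interferon-γ, the concentration should halve too, unless something else in the well intervenes.

Could the DMSO harm freshly thawed cells and lower both cytokines by itself? It can at around a percent and above, but 0.1% is usually well tolerated for two days. To mimic the extract it would have to remove about half the output, whereas I'd expect a few percent at most. Both doses also contain the same DMSO, so any solvent effect would show at 2 µg/mL. Matching the DMSO in the phytohemagglutinin control is tidy, but shouldn't change the prediction.

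Next I wonder about phytohemagglutinin being a lectin, which plant tannins or glycans might bind, weakening the stimulus. However, 10% serum supplies roughly 4 mg/mL of protein, hundreds of times the lectin's mass, to soak up tannins, and it protects the Luminex antibodies in the same way. This lectin also prefers complex animal-type glycans to ordinary plant sugars. Nothing given suggests that enough would be lost to matter.

Finally, interferon-γ restrains monocyte IL-10, so lowering it might let IL-10 drift up. But a twofold fall in a strong response should leave plenty of signalling, and the premise is that IL-10 production is unaffected, so I wouldn't predict a rise.

Relative to phytohemagglutinin alone in each donor, I expect interferon-γ at about 50% and IL-10 at about 100% with 20 µg/mL, and both at about 100% with 2 µg/mL. Resting cells should read low for both, and dexamethasone should clearly suppress interferon-γ.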